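A marker overestimates function when it can survive the failure of a later requirement. In bacteria, a repeat within a gene may lengthen without disturbing the reading frame, so the gene is scored as working. The added amino acid can nevertheless eliminate detectable enzyme activity, and nobody knows why.

Long-stored algae offer a second example. Their dark-adapted fluorescence ratio can look respectable although no photosynthetic electron flow is measurable, since the ratio never tests performance under continuing illumination.

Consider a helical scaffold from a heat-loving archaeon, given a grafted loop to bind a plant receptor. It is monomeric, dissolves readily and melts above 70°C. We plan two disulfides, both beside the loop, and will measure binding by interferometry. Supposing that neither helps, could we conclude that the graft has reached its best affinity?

That conclusion clears most of the molecule on appearance alone, and appearance can outlast function. Heat resistance corresponds to the intact frame or the fluorescence ratio, while correct loop presentation corresponds to catalysis or electron flow. The helices could be stable but misaligned, and we would abandon an improvable binder. We could conclude only that two local crosslinks failed.

In a designed bundle melting near 70°C, a remote scaffold-only disulfide can strengthen binding by over an order of magnitude, surpassing those near the motif. Helix repositioning is the probable explanation. Support is limited, and a natural scaffold needs its own test. Join the far ends of the helices entering and leaving the loop, choosing residues with Cβ atoms 3.5–4.5 Å apart. Add a pair linking the loop to another helix. Exclude covalent dimers, then compare each variant's KD and off-rate with the parent's before setting any limit.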